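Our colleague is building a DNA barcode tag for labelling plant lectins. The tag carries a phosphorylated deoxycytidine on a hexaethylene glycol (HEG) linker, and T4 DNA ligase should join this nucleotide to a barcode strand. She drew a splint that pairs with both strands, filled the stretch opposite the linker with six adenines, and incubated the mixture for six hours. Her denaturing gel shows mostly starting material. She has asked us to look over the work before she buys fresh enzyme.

Filling the gap with adenines is customary because they stack like a helix, but that stiffness probably holds the junction out of reach. Six stacked bases span about 29 Å, whereas HEG typically spans about 19 Å. She should reorder the splint with two unpaired thymidines, which fit that distance. If she needs six bases, thymidines should still give tens of times more product than adenines, apparently because they loop out. This mechanism is inferred from yields and geometry, so she should run the old and new splints side by side with her current enzyme.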